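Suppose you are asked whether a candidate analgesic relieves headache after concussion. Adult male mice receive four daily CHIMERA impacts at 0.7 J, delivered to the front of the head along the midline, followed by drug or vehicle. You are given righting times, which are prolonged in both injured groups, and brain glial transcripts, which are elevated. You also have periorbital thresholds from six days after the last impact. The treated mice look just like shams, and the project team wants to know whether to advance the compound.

Verify the impact site and establish that vehicle-treated mice became allodynic before you credit the drug with anything. A few millimeters can decide whether there is any allodynia to treat. Strike over bregma on this schedule and thresholds fall clearly. Strike about 5 mm ahead and they tend to stay near sham, so even an inert compound would leave the animals looking normal.

You may object that these mice were plainly injured. They were, but righting measures loss of consciousness, and it is delayed about equally at either location. Forward impacts can raise glial transcripts too, so Gfap, Aif1 and Cd68 will not rescue the argument.

Here is the order of work. First, compare injured vehicle animals with shams. If they are alike, this experiment cannot tell you whether the drug reverses allodynia. Second, put ink on the piston and find the contact point before anyone turns up the energy. Move it over bregma and make that position reproducible with external landmarks.

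Third, run an untreated pilot containing shams, bregma impacts as the positive control, and the original placement at equal energy. Fit threshold = sham mean + site effect, and put a confidence interval on the difference between placements. Fourth, look for agreement from grimace scores around day five and trigeminal Egr1 around day seven.

Fifth, size the drug experiment from the bregma deficit, borrowing published numbers only when the site matches. If you hope to reverse half that deficit, power for half. Finally, estimate the benefit as the mean threshold of injured mice on drug minus that of injured mice on vehicle.

Keep in mind how narrow our knowledge is. It covers males at a single testing time and draws no precise line on the skull. Forward hits could still produce spontaneous pain or subtle, earlier or later sensitivity. With females, another energy or another device, compare the sites yourself.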